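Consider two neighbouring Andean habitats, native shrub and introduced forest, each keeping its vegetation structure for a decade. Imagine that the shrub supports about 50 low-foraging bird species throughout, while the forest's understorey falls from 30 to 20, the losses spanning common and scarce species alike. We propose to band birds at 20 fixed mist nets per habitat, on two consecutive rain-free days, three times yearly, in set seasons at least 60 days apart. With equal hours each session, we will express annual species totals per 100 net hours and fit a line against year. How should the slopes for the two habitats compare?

A mist net records birds moving within a few metres of the ground, so the annual species total reflects both presence and catchability. Vegetation growth could lift birds above the nets and mimic a decline, but structure is stable here and the species of interest forage low. Learned avoidance could also depress catches, although two-day sessions at least 60 days apart leave little scope for it to accumulate, and a species needs only one capture to count.

Incomplete detection could hide losses if only rarely caught species disappeared. Here common species go too, so the totals should fall. Species counts do not rise in proportion to effort, which can make rates per 100 net hours misleading, but equal hours mean that every total is divided by the same constant. Without any real loss, both habitats would simply scatter around flat lines.

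The shrub slope should therefore be near zero and the forest slope clearly negative, with the shrub line higher throughout. The forest rate should fall by roughly a third over the decade. The true loss is about one species a year, so with an illustrative 1,000 net hours annually, the slope would be about −0.1 species per 100 net hours per year, or somewhat shallower because some species go uncaught.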